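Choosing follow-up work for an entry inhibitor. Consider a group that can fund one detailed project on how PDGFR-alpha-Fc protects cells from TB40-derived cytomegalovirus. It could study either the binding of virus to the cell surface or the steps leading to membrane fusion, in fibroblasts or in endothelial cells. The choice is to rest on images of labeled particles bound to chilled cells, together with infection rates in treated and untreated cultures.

Count particles at 37°C beside a matched cold arm, and score penetration separately, before committing the funds. Chilled cells alone could steer the whole budget toward fusion. In warm endothelial cells, however, the decoy removes about three quarters of the particle count and causes no specific penetration defect. In warm fibroblasts it halves the count and also impairs penetration. The suggestion that cold binding to fibroblasts is spared has little evidence behind it.

Preincubate one dual-labeled stock for two hours with decoy or control protein. At a single dose, expose each cell type for 20 and 90 minutes on ice, and for 20 minutes at 37°C. Fix half the warm samples at once, and the rest after 100 minutes in medium with the same treatment. Count all particles per cell, and treat envelope-free capsids as penetrated.

A fusion project belongs in fibroblasts, where there is a penetration defect to explain. For endothelial cells, fund work on attachment if the deficit is immediate, and on detachment and degradation if it emerges only during the chase.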